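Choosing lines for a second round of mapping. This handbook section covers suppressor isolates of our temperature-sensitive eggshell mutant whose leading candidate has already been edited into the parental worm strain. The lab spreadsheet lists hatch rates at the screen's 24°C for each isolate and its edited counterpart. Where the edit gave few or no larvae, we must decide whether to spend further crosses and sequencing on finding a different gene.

1. Hold the mapping order. The candidate may be correct but unable to rescue at 24°C without the isolate's other variants.
2. Locate where parental embryos start surviving, descending half a degree at a time, because weak rescue should show there.
3. Compare hatched fractions for parent, edit and isolate at each temperature in that range, starting with 24, 23.5 and 23°C. The informative window can be narrow.
4. Retain candidates that rescue only when cooler, since they are partial suppressors. Seek a replacement gene only if the edit fails throughout and reverting it leaves the isolate unchanged.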